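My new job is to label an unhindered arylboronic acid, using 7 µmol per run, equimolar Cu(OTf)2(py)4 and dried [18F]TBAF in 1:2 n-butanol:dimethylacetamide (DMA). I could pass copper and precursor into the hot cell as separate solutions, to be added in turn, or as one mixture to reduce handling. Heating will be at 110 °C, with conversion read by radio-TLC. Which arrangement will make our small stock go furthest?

The final composition is identical either way, but the history of the mixture isn't. When a metal has to bring two partners together, letting it bind one first may change how readily it takes up the other. A single mixture gives up that possibility.

With aryl pinacol boronates at this loading, giving copper time alone with fluoride can roughly double conversion, probably because a copper–fluoride complex forms. Even that rests on one substrate, and a free boronic acid is a different precursor class, so I can only suspect the same benefit. Still, my copper, fluoride and solvents are the same. If the effect carries over, the single mixture would give low conversion and persuade me to use up the stock in needlessly large portions.

I'll take separate solutions and try stirring copper with fluoride before resorting to more precursor. The fluoride goes into 200 µL of n-butanol, followed by about 4.9 mg of copper complex in 100 µL of DMA. After 5 minutes of stirring at room temperature, I'll add the boronic acid in 300 µL of DMA and heat for 15 minutes. Matched replicates without the stir should show whether it helps this acid. If it does, I'll keep it while lowering precursor and copper together.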